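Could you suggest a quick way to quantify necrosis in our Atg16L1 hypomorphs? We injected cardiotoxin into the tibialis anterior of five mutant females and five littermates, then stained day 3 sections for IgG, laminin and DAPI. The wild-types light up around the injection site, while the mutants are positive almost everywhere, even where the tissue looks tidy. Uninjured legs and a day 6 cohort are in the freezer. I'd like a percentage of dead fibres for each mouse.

Those tidy fibres may be permeable but alive, so counting everything positive could overstate mutant death by tens of percentage points. Working blind, with thresholds and sizes from each genotype's uninjured legs, call positive fibres leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Reserve necrotic for positive fibres surrounded or invaded by cells. Report each as a percentage of all fibres.

Evidence for survival is thin, so check that region at day 6. Full-sized, IgG-negative fibres with peripheral nuclei support recovery, whereas small, centrally nucleated fibres expressing embryonic myosin indicate replacement.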